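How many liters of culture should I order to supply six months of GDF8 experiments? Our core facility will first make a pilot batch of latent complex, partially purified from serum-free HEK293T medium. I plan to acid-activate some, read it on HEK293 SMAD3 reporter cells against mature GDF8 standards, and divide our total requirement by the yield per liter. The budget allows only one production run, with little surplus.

You risk ordering too little. Acid-treated HEK293T preparations drive that reporter even without expressed ligand, inflating the apparent yield.

Request an identically purified empty-vector batch. Acid-treat both, and assay matching dilutions with and without 100 nM GASP1, which inhibits GDF8 while leaving this background intact. If the background wouldn't alter your order, use your calculation.

Otherwise, reassay latent material on reporters expressing the protease TLL2, which activates it without the acid background. Whether TLL2 releases all the ligand is unsettled, but incomplete activation would err toward surplus, so size the order from that figure.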